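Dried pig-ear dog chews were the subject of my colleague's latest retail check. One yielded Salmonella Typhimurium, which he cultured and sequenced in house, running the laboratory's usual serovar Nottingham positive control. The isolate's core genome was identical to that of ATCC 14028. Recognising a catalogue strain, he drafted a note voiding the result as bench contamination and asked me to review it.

The positive control was Nottingham, which cannot account for a Typhimurium isolate. Unless ATCC 14028 was also on the premises, bench contamination is unlikely. Its descendants occur in livestock and can match laboratory stocks exactly, so the chews could really carry it. He should keep the finding, confirm the strain inventory and handling dates, and have unopened chews tested elsewhere. He should also check the sources of related isolates and inspect the assembly. Engineered markers would indicate laboratory origin, newly acquired natural plasmids or prophages would favour circulation, and their absence would decide nothing.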